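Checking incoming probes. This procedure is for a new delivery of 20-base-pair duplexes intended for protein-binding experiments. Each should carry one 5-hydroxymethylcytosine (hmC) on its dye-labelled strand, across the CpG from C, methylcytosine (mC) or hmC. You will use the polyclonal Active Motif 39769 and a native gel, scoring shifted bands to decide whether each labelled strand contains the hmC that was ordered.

The natural first move is to test the duplexes as supplied, but this antibody barely binds hmC/C, so good probes would fail while hmC/mC and hmC/hmC passed.

1. Fully denature a dilute aliquot at 95°C, because separating the strands removes the bias.
2. Chill it immediately to limit reannealing, then add antibody.
3. Run a known hmC strand and denatured mC/mC alongside to define signal and background. A clean mC/mC lane alone cannot reveal missed hmC.
4. Accept probes whose separated labelled strands shift like the known strand.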